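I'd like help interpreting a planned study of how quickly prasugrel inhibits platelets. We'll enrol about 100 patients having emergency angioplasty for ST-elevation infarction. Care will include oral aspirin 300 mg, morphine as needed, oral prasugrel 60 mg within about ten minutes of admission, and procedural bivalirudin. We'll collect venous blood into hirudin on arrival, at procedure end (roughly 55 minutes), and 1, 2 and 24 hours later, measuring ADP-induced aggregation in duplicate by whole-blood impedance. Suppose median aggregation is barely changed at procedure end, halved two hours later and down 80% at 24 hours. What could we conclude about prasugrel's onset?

Let's put the doses on a timeline. Prasugrel goes in at about ten minutes, so procedure end is roughly 45 minutes after dosing and the two-hour sample is nearly three hours after it. In healthy people, 60 mg gives substantial inhibition within about 30 minutes and approaches its full effect by one to two hours. Our curve is much slower, yet the 80% fall at 24 hours shows that these platelets can respond.

Could the assay mislead us? Hirudin preserves physiological calcium, bivalirudin targets thrombin, and aspirin has only a modest effect on ADP responses. None should conceal strong P2Y12 blockade for hours.

Now we follow the tablet. It must leave the stomach before it can be absorbed and converted to its active metabolite. Morphine slows gastric emptying and can cause vomiting, and we are giving it just when the tablet needs to move. To matter, it need only delay absorption by an hour or so. Delays of that size or longer are plausible, and if half or more of our patients receive it, as they easily could, it will shift the median. The infarction itself also slows absorption through sympathetic activation and reduced gut perfusion. Since patients in more pain get more morphine, those two causes will be entangled.

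We could therefore conclude that inhibition is delayed in infarct patients under this regimen, leaving many poorly inhibited during stenting. We could not conclude that prasugrel is intrinsically slow. The likeliest explanation is delayed absorption, with morphine an important contributor. We should record opioid doses, timing and vomiting, time samples from the prasugrel dose, and analyse patients with and without morphine separately, expecting faster inhibition without it. Early active-metabolite levels would test for delayed exposure, while isolating morphine's own share would require randomizing the analgesia.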